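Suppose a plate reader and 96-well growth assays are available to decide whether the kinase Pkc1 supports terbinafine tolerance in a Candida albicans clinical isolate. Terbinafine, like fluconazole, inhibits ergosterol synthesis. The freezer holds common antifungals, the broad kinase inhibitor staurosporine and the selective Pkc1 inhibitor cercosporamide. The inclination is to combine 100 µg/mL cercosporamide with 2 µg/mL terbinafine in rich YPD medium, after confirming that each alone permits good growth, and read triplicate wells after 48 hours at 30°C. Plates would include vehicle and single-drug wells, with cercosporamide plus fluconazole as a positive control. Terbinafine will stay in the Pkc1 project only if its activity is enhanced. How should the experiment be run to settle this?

Your single-drug wells deal with the simplest worry, that either compound is too toxic alone. Rich medium could blunt cercosporamide, but enhancement of fluconazole would show that enough gets into the cells. Reading at 48 hours also suits the question, since tolerance appears as slow, continued growth under drug.

The harder case is a working fluconazole control beside no enhancement of terbinafine. That control shows cercosporamide works in the fluconazole mixture, but cannot vouch for a different mixture. Terbinafine is much more lipophilic, and you would have about fifty times as much cercosporamide by mass, so an effect on solubility, uptake or efflux could mask enhancement in this pair alone. Also, good growth at 2 µg/mL might mean that terbinafine is barely stressing the cells. Either way, you would drop it even though Pkc1 might support tolerance.

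A terbinafine dilution series addresses the dose, but a peculiarity of the pair could persist at every concentration. For that you need a chemically unrelated Pkc1 inhibitor, which you have in staurosporine. It hits other kinases, so enhancement with it alone cannot establish Pkc1 as the target. However, it is unlikely to fail for the same chemical reason, and a false negative is what would end this part of your project. I cannot say that cercosporamide will fail, but I am confident that its failure alone would be insufficient evidence.

Run cercosporamide and staurosporine in parallel, each at a concentration that permits good growth alone, across a terbinafine series spanning 2 µg/mL. Keep your other conditions and apply the same controls to both inhibitors. If both enhance terbinafine, you have good pharmacological support for Pkc1. If only one does, even if it is staurosporine, keep terbinafine and treat the attribution as provisional until tested genetically. Drop it only if neither enhances terbinafine while both enhance fluconazole.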